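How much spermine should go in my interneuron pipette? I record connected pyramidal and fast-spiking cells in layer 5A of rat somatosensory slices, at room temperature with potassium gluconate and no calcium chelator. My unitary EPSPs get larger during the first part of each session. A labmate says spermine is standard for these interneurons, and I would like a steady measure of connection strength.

First find the responsible cell by replacing one partner at a time. Hold the interneuron for 45 minutes, then patch a new connected pyramidal cell. Separately, try the reverse. Expect only a new pyramidal cell to restart growth, although the evidence is limited, so check.

Even chelator-free presynaptic dialysis seems to increase release probability here, almost doubling EPSPs within 20–30 minutes and lowering failures and paired-pulse ratio. Postsynaptic spermine is therefore unlikely to help. Borrowing polyamine washout from other synapses is unsafe when even the matching layer 2/3 connection doesn't drift.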